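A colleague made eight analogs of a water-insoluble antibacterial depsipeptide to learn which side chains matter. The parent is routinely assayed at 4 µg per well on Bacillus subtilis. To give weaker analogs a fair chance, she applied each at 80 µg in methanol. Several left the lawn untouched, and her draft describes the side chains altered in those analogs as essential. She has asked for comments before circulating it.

That conclusion needs lower doses. Generous loading seems safe because poor solubility should merely cap the zone, yet a hydrophobic peptide can lose its zone altogether well above its best dose. The evidence is narrow, so check directly by running the parent at both 4 and 80 µg. Compare the analogs near 4 µg first, then cover 0.05 to 100 µg in roughly tenfold steps at constant solvent volume before calling any inactive. Refine both edges of each active range with twofold dilutions, and base the side-chain argument on those ranges.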